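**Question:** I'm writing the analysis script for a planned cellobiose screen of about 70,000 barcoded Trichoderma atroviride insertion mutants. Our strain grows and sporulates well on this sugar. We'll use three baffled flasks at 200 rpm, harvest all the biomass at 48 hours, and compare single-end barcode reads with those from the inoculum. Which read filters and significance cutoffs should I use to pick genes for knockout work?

**Best answer:** Look upstream of the script for a moment. You will be counting copies that accumulate inside connected bodies, with no stage at which they are released and shuffled. Under those circumstances, a lineage may become abundant through sheer good fortune, and even perfect counting will faithfully record the accident.

For you, those bodies are fusing hyphae, and random differences among germlings probably account for much of the biomass. Liquid cultures of this fungus give gene scores that correlate at about 0.1 across replicates. Strong pathway genes may still emerge, but loose cutoffs would waste your knockouts on noise, and strict ones would discard real defects.

Change the samples first by growing the pool on agar and sequencing newly formed conidia. You can then plan on about 0.6, though that rests on little evidence, so confirm it in a pilot. Use minimal plates with 1% cellobiose and matched plates with 1% glucose, keep a starting reference, and collect the spores after about 84 hours at 28 °C.

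Then retain insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene, summed over the compared samples. Take log2 of each barcode's final relative abundance divided by its reference relative abundance, and average within genes. Choose genes with fitness below −1.5 and fitness divided by standard error below −3, against both the starting reference and glucose. The glucose comparison keeps general sporulation mutants off your list.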